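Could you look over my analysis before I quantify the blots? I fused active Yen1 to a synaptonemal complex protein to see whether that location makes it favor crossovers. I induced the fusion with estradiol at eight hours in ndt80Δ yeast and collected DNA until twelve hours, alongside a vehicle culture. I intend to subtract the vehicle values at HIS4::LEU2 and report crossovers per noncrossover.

That subtraction could give you crossover bias even if the fusion has none. Your arrested cells keep making breaks, and the nuclease probably cuts young intermediates that would otherwise become noncrossovers. The vehicle culture then overstates the background. I would repeat the experiment with breakage stopped after junctions accumulate.

1. Introduce REC104-FRB with RPL13A-FKBP12, fpr1Δ and tor1-1. Keep Sgs1, which normal junction formation needs.
2. At 80–85% full synapsis by Zip1 staining, around seven hours, add 1 µg/mL rapamycin or vehicle.
3. Allow about an hour. A rapamycin-only pilot must show junctions and both products leveling off. If they don't, check depletion and wait longer.
4. Sample, split each culture with or without 4 µM β-estradiol, and follow junction loss and products to twelve hours.
5. Within the doubly treated culture, divide the rise in crossovers since induction by the rise in noncrossovers.

Run unfused active Yen1 alongside, expecting roughly one, and induce Cdc5 as a biased control. Duplicates at this single hotspot will support only a large effect of the fusion.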